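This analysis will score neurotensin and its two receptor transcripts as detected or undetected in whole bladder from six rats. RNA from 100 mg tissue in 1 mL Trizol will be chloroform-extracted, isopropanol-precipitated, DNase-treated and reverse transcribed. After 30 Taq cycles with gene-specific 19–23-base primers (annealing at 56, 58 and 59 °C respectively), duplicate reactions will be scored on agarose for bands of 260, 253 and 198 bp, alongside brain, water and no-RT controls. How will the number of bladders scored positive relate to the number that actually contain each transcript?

A band tells you that enough DNA of roughly the right length accumulated in 30 cycles, so the question is what else could make one, or hide one, in bladder.

The primers could amplify an unrelated cDNA, and neither the water nor the no-RT control would reveal that. To change a score, however, both primers would have to bind the same wrong transcript, facing each other, at a spacing within a few tens of bases of the expected product, and amplify efficiently. With gene-specific 19–23-mers annealed at 56–59 °C, that is unlikely. Mispriming usually gives smears or wrong-sized bands, and primer dimers run well below 198 bp. Genomic DNA is a more plausible mimic, but DNase removes most of it and the no-RT lanes expose any remainder. A bladder lacking the transcript should therefore give no band at the expected position.

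A real transcript could also be missed. Bladder is tough to homogenise, and a message confined to a few cells is diluted by the whole organ. Still, 100 mg per mL is within Trizol's working range, and 30 cycles typically reveals roughly hundreds to thousands of starting copies, which modest expression should supply. Only trace expression or a failed preparation is likely to escape. Brain cannot vouch for the bladder cDNA, so check a housekeeping transcript in any sample negative for all three.

I expect the number scored positive to match the number containing each transcript at appreciable levels, provided the controls behave. Any discrepancy is more likely to be an undercount near the detection limit than a false positive.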